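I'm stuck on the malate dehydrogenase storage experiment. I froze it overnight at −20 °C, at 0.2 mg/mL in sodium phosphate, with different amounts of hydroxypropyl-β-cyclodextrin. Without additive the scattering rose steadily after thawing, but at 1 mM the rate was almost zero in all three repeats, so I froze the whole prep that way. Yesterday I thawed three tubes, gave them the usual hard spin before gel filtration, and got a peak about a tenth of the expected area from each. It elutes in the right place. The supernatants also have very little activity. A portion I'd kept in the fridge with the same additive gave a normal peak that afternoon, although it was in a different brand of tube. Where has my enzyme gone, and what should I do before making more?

Your enzyme most likely precipitated during freezing or thawing and went into the pellet when you spun it. Cyclodextrin at 1 mM can stop aggregates growing without stopping them forming, so scattering stays flat even with most of the protein insoluble. Check the absolute starting readings in your original traces. Sodium phosphate can also acidify sharply as it freezes, adding to the damage.

Thaw one more tube and run equivalent amounts of the mixed sample, supernatant and pellet on SDS-PAGE, alongside an SDS rinse of the emptied tube and your fridge sample. Expect the pellet to be nearly invisible. Protein in the pellet confirms precipitation. Protein mainly in the rinse suggests the less likely cause, adsorption, which you can check by keeping some fridge sample overnight in each tube brand. Low-binding tubes should help with that.

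Before making more, use the fridge portion for a small freezing trial. Compare your current buffer with 25 mM HEPES, pH 7.5, and 100 mM NaCl, each with and without 10% sucrose. If you want to keep cyclodextrin, test a series up to about 100 mM. The protective dose varies between proteins, and high doses can destabilize some. Snap-freeze, store at −80 °C and thaw quickly, using 1 mg/mL or more if you can. Judge by activity and soluble protein recovered after your hard spin, against an unfrozen control. If none works, use 50% glycerol at −20 °C.

Keep the frozen prep for now, as its supernatants may yield a little enzyme, but I wouldn't count on refolding the rest.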